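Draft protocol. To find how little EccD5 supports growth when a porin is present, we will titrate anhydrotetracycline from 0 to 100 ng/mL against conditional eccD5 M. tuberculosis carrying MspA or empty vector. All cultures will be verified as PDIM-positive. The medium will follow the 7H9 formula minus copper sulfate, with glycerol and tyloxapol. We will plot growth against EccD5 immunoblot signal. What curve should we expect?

Comments. Loss of the lipid PDIM could raise permeability independently, but your verification covers that.

Less obviously, you are turning down one cellular function while holding open a nonspecific route from the medium. If that function also helps cells withstand what comes in, the titration measures tolerance of the broth along with the requirement you want. MspA probably admits metals that cells need full ESX-5 activity to detoxify. Expect delayed, incomplete growth, possibly even at zero drug, and so an overestimate of the EccD5 needed.

Your formula still supplies about 3.5 µM zinc, which inhibits this strain without any help from copper. Wild type with MspA grows normally and would not reveal it. Revise as follows.

1. Prepare the base without copper, zinc or iron, using 0.5% glycerol and 0.01% tyloxapol, and no albumin or Tween.
2. If growth is too weak, restore 40 mg/L ferric ammonium citrate throughout, since this iron is not inhibitory.
3. With antibiotics matched, check that the untreated porin strain keeps pace with its empty-vector counterpart.
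4. Run the whole titration in that medium, with neither copper nor zinc added.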